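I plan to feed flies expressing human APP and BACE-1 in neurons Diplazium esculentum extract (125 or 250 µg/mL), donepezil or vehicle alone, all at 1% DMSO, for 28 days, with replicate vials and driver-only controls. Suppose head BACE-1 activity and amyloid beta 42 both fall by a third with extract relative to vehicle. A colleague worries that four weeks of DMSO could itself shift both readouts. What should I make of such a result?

You should read it as evidence that the extract lowers head BACE-1 activity and amyloid beta 42 by about a third in this model, provided the difference is consistent across replicate vials. The DMSO does not undermine that conclusion.

Your colleague is right that four weeks on 1% DMSO may have some biological effect on flies. However, the vehicle group receives the same concentration for the same time. If DMSO raises or lowers either readout, that shift is already in the baseline against which you measure the extract. For the solvent to create the difference, the extract flies would need a substantially different DMSO exposure, or DMSO would have to act differently when the extract is present. Nothing you describe points to either. Masking would require the solvent to push the readouts so near a floor or ceiling that no change could be seen, and you would have seen a clear fall. A solvent-free group would tell you what DMSO does by itself, but you do not need one for this comparison.

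The two measurements also fit together. BACE-1 makes the first cut in APP on the route to amyloid beta, so lower activity should mean less amyloid beta 42. Their joint decline is consistent with reduced amyloidogenic processing, although it does not distinguish direct enzyme inhibition from a lower amount of enzyme.

Report each dose against vehicle with confidence intervals, using the vial as the unit of replication. A larger fall at 250 than at 125 µg/mL would add support, and the driver-only flies will show the background in each assay. Donepezil is primarily an acetylcholinesterase inhibitor, so it need not move either readout for your extract result to stand.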